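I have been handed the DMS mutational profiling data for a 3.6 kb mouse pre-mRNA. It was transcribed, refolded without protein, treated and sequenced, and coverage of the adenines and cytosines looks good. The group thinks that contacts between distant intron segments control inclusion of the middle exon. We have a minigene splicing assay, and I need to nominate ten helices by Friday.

Normally I would fold with DMS restraints and pick the best-protected helices, but that selects for whatever dominates after refolding. A contact that exists briefly during transcription, or needs a splicing factor, may be exposed in our tube. DMS restraints would count against it just as SHAPE restraints do. Sampling more structures or nudging the weights may never bring it back.

So I will run a second full-length fold on thermodynamics alone, sampling both runs with no distance cap. I will take four helices common to both, three unique to DMS and three unique to the unrestrained run. That allocation is untested. Each group gets its own probability ranking, because averaging would sink the unique candidates. I must resist striking out the last three for being methylated or tied up in local hairpins.

For each helix, I will mutate either strand and then combine the changes to restore complementarity. Where the singles reduce inclusion, I want the double clearly above both and above their product, all as fractions of wild type.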